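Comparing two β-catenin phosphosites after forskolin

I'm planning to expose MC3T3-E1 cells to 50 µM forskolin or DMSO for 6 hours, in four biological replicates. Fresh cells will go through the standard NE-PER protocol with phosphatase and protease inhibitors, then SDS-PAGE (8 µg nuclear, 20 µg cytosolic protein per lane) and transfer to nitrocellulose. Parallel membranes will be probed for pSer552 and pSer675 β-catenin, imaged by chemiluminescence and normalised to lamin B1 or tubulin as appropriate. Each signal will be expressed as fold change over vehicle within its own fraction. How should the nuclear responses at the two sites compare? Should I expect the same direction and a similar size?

Let's start with the kinase. Forskolin raises cAMP and activates PKA, which phosphorylates β-catenin at both Ser552 and Ser675. Neither site belongs to the N-terminal degradation signal, so we have no reason to expect one form to be destroyed while the other accumulates. The response may be past its peak at six hours, but forskolin is still present.

Now we check the extraction. NE-PER relies on cultured mammalian cells opening in mild detergent while their nuclei stay intact, and ordinary, unmineralised MC3T3-E1 cultures fit that description. Could cytosolic or junctional β-catenin still contaminate the nuclear extract? Some could, but to create a false response it would have to supply much of the nuclear phosphosignal. Minor carryover from fresh cells is more likely to blur the size than change the direction, and both antibodies are reading the same extract. We can check by probing the nuclear lanes for tubulin and a cadherin.

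Next, can we compare two different antibodies? Their affinities largely cancel when each is divided by its own vehicle signal, as does the unequal loading between fractions. Starting occupancy does not cancel. As an illustration, a site going from 10% to 60% phosphorylated rises sixfold, while one going from 30% to 60% only doubles. Other kinases, including AKT at Ser552, help set those baselines, so a moderate difference in fold change would be unremarkable.

We should expect both nuclear signals to rise over vehicle. Responses of the same general order are a reasonable working expectation, but they need not match, and we cannot rank them in advance. Normalised to lamin B1, each reports the amount of that phosphoform in the nuclear extract. A total β-catenin blot would tell us how much of the rise reflects more protein and how much reflects more phosphorylation per molecule.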